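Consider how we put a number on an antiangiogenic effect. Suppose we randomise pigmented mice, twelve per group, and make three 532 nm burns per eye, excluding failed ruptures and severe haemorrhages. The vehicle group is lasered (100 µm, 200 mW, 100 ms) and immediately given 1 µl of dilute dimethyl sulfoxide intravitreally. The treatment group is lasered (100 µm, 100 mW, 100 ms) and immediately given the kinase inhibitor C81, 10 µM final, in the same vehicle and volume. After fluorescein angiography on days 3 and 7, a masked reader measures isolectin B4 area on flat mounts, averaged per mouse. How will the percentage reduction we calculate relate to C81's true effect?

The percentage we calculate will probably overstate C81's effect, and could show an apparent benefit even if the drug does nothing. We have lasered the vehicle group at 200 mW and the treatment group at 100 mW. With the same spot size and duration, that is 20 mJ per burn against 10 mJ.

Neovascularisation in this model is a response to injury of the pigment epithelium and Bruch's membrane. A weaker burn generally causes less damage and inflammation, and so a smaller lesion. When we divide the treated mean area by the vehicle mean and subtract from one, we combine the effect of the drug with that of halving the energy. For illustration, if the weaker burn alone reduced area by 30% and C81 removed 20% of the remainder, we would report 44% for a true effect of 20%.

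Our exclusions do not repair this. We expect more failed ruptures at 100 mW and more haemorrhages at 200 mW, so we would select lesions differently in each group, and the successful ruptures would still reflect unequal injuries. Randomisation, masking and averaging per mouse cannot help either, because power tracks treatment exactly. The angiograms share the same bias.

We should use one power that reliably ruptures Bruch's membrane in both groups. If the mice have already been lasered, we need a new comparison with concurrent vehicle controls at matched power before assigning C81 any percentage.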